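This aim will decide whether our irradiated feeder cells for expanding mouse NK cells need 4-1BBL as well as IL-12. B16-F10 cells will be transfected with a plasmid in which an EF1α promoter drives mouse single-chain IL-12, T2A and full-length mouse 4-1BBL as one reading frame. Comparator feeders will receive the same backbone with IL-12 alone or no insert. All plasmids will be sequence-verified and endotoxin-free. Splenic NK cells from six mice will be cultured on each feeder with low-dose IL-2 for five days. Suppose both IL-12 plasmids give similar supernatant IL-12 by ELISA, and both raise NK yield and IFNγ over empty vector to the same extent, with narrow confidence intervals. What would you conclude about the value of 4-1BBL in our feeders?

The two IL-12 feeders release similar amounts of cytokine and improve NK yield and IFNγ equally. With six mice and narrow intervals, a sizeable difference is unlikely to be hiding in noise. The natural conclusion is that 4-1BBL adds nothing and can be dropped.

Were that conclusion to prove mistaken despite careful work, the likeliest reason would be that the NK cells never met functional ligand. The ELISA measures only the upstream product. A shared reading frame makes translation of 4-1BBL plausible, but none of these measurements places it on the feeder surface.

This arrangement gives a specific reason for doubt. The IL-12 signal peptide brings the ribosome to the ER translocon before T2A is reached. The following 4-1BBL is a type II membrane protein, which must leave its amino terminus in the cytosol and use an internal anchor to put its carboxyl end outside. With clean skipping, it may well insert normally. However, failed skipping would pull its tail into the ER lumen, and ribosome drop-off at T2A would reduce its synthesis. Similar IL-12 secretion argues against extensive trapped fusion protein, but cannot exclude poor ligand output. I would not assume that display failed, yet the risk is real and bears on the whole comparison.

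Other explanations worry me less. Sequence verification excludes a frame error, and clean plasmids with a shared backbone make contamination an unlikely equaliser. Resting NK cells carry little 4-1BB, and five days may be too short for its full benefit, but that would still be a valid negative for this protocol.

I would conclude that this construct offers no advantage over IL-12 alone, while the value of 4-1BBL remains unestablished. My one check would be to stain intact, irradiated feeders for surface 4-1BBL at the time of coculture, against the IL-12-only feeders, and I would drop the ligand from this five-day protocol only if display is substantial. I am confident about the comparison between plasmids, but unsure that it has tested the ligand.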